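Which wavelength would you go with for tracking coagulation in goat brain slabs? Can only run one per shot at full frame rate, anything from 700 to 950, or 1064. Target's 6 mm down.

I'd go with 720 nm, assuming these are fresh ex vivo slabs and you're tracking optoacoustically. Heating produces methaemoglobin and other denatured blood products, and the contrast between coagulated and native tissue is generally strongest towards the short end of your range. Water absorption is negligible there, and 6 mm should be reachable through grey matter. That contrast applies mainly to liver and heart, though, so expect a weaker or even reversed change in brain, which holds less blood.

Move to 800 nm if the baseline drifts as the slab's oxygenation changes, since oxygenated and deoxygenated haemoglobin absorb about equally there. Choose 1064 nm if you can't get enough signal at depth, especially through white matter. It scatters less and usually offers much more pulse energy, but water contributes more of the signal, so it is less specific to coagulation. I'd skip 900 to 950 nm, where water and lipid add background and OPO output often falls.

Before committing, use one spare slab to compare 720, 760, 780, 800 and 1064 nm at the real depth, before heating and again after cooling to the starting temperature. Frame rate doesn't matter for that test. Pick the wavelength with the largest persistent change, in either direction, relative to baseline noise, then cut the slab to check that the changed region matches the lesion.

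During runs, normalise each frame to pulse energy, fix the gain, and display change from a few seconds of baseline. Around 10 to 15 mJ/cm² at the surface is a sensible start at 720 nm. Avoid prolonged soaking in saline, which washes out the haemoglobin you depend on.

Don't read brightening alone as coagulation, because amplitude also rises reversibly with temperature. In brain near 780 nm, the core signal can peak and fall during steady heating, probably because increased scattering above roughly 50 °C keeps light out. Take that downturn as probable onset. For a rough boundary, average traces in concentric shells around the target and find the outermost whose heating curve is interrupted before switch-off. This pattern isn't universal, so check it against cut slabs at your wavelength. Keep recording through cooling, since a change that remains is good evidence of a lesion.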